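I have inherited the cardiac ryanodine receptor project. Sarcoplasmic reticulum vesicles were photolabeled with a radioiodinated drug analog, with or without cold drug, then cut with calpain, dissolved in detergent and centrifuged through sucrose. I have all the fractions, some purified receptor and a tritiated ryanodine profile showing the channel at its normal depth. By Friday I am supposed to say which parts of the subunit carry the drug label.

These fractions come from protein that was cut first and separated afterward, so the peak holds only pieces that stayed together. A strongly labeled domain could have fallen away without visibly moving it, and ryanodine would not track that piece. Precedent is slim, so I will look for myself. I need gels of every fraction and the pellet, then mass spectrometry on each competable band, since channel fragments could sit beside labeled calcium pump. Before assigning anything, I will also label and digest the purified receptor, load it whole and look for labeled bands that my peak lacks.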